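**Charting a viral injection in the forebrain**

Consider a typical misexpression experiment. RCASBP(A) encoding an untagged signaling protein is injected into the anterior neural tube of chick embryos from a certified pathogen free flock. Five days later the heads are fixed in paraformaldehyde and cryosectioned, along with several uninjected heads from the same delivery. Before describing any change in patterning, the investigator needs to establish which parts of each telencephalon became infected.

The customary stain, for Gag p19 or p27, can exaggerate the infected territory. Almost every chicken inherits proviruses, some of which produce Gag without releasing virus, and certification does not rule them out. The resulting signal is common and ranges from wide fields to tiny clone-like columns. Because it varies within a flock and within a head, neither blank siblings nor a blank opposite hemisphere validates a given patch. Double staining fails because p19 and p27 occur together, and genomic PCR fails because nearly all embryos carry the p27 region.

The envelope protein gp85 does separate vector from host.

1. Confirm the vector's subgroup. The usual vectors are A to D, and the endogenous loci are E. This approach cannot resolve a subgroup E vector.
2. Incubate sections overnight at 4°C with chicken antiserum to the matching subgroup, starting at 1:5000 for anti-A. Detect with fluorescent anti-chicken IgY.
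3. Titrate on known infected and uninjected material, since the anti-A reagent rests on limited, unpublished experience. Include a slide without primary antibody to expose binding to the embryo's IgY.
4. Find uninjected Gag-positive tissue by staining roughly every fifth section, and verify that it is envelope-negative. This is the strongest test of specificity. When a fraction p of embryos is positive, n embryos will all be negative with probability (1−p)^n, or about 20% for four embryos at one-third prevalence.
5. Where no suitable antiserum exists, hybridize a probe to the subgroup-specific regions of gp85.
6. Trace the infected territory from the envelope signal, and test transgene expression independently.

New constructs can instead carry a tag or fluorescent reporter, provided the insert stays below about 2.5 kb. What is known about the frequency of background Gag comes from White Leghorn heads, so workers using other breeds or tissues should screen their own uninjected material.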